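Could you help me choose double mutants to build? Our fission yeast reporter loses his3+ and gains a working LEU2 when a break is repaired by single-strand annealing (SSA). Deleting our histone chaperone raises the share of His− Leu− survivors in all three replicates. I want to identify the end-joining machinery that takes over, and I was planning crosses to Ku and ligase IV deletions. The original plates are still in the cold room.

Hold the crosses until you know that end joining has increased. Colonies carrying a correct SSA product can fail on leucine-free replicas, and replicates would repeat that error. From the nonselective plates, sequence the junction in at least 10–20 double negatives per strain, alongside parental and Leu+ controls. Intact LEU2 with the intervening DNA gone counts as SSA, while failed amplifications stay unresolved. Build the doubles if actual end-joining junctions are enriched. If you find SSA instead, follow cutting and product formation by qPCR to test for a delay.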